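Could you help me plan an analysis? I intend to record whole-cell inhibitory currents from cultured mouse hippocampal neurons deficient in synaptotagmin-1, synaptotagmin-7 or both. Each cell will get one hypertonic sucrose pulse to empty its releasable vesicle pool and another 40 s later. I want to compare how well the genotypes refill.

Most people would divide the second charge by the first and call that the fraction refilled. In these neurons, however, access resistance between pipette and cell roughly doubles between pulses, which theory predicts will understate recovery.

Cancel pipette capacitance and apply a −5 mV step before each pulse. Step size divided by peak capacitive current gives the resistance. Across genotypes, compare its rise and the voltage errors (current times uncompensated resistance). Unless errors are negligible against the driving force, report only rough relative recovery, and compare uncorrected ratios only where rises and errors match.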